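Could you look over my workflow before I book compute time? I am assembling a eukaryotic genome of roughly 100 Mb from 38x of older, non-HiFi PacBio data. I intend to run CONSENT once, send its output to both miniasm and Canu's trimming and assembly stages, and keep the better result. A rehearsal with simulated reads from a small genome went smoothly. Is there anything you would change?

Start Canu from raw reads, with its own correction enabled. At 100 Mb, CONSENT input can shrink its NGA50 tenfold or worse and drop a third of the assembly, even when miniasm handles that input well. Small or simulated rehearsals can miss this and pick the wrong assembler.

Run miniasm twice, once after CONSENT and once on raw reads with subsequent polishing, because correction sometimes fragments its output too.

The evidence is limited, so judge all three on your real data by contiguity, base accuracy and assembled length against genome size.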